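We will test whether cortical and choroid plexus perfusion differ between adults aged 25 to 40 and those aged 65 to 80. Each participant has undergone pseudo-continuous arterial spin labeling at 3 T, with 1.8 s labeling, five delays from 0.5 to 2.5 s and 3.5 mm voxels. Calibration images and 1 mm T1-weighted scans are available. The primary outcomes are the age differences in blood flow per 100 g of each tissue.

The conventional analysis would correct partial volume using gray matter (GM) and white matter (WM) alone. However, labeled water lingers in cerebrospinal fluid (CSF), and ignoring it inflates signal by roughly 10% in cortex and 30% in plexus. Since CSF spaces widen with age, this could distort our comparison. Our primary model will therefore include CSF.

1. We will resample all three fractions into perfusion space and confirm that the plexus is labeled GM.

2. We will fit each voxel with the Buxton model plus an arterial term, 2·α·M0b·aBV·exp(−ATT/T1b), present from arrival time ATT until ATT + 1.8 s, and subtract that term. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1.

3. At every delay, we will solve ΔM_i = pGM_i·mGM + pWM_i·mWM + pCSF_i·mCSF by least squares over 5×5 in-plane kernels, with fractions p and pure signals m. We will disregard mCSF where scarce CSF makes it unstable.

4. We will fit the kinetic model to mGM across delays, using a cortical mask and a region covering the plexus and adjacent CSF, then compare age groups.

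5. We will rerun the regression without CSF and plot the relative difference by delay and in 10% bins of GM fraction, excluding voxels above 30% WM. Including CSF should lower values chiefly near sulci and ventricles, with little change above 90% GM.

We will not report mCSF as blood–CSF exchange, because arterial signal contaminates it even after subtraction. An early peak and rapid decay will flag this, as true CSF signal rises slowly. Measuring exchange would require echo times around 1.3–1.8 s.

The accuracy gain is established only in simplified simulations, and the expected percentages are provisional and partly arterial. Step 5 will show how much the choice matters in our participants.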